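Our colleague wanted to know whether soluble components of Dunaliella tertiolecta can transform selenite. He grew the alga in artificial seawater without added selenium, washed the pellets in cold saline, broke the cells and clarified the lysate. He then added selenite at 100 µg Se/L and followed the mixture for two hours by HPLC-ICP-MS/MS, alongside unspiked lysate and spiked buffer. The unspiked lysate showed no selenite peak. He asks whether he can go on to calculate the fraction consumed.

He can, and his saline wash was suitable.

Washing becomes a concern when intact algae have been grown in selenite and the amount in their extract is taken to be intracellular. Some selenite can remain on the outside after a plain isotonic wash, exaggerating the internal pool. Such cells need three centrifugal washes containing 25 mM phosphate, with removal assessed in the extracts.

In this experiment, selenite was first added after the cells had been washed and broken. None was supplied during growth to be carried through the harvest, and the unspiked lysate agrees with that. The peak he is following comes from his own measured addition, so repeating the harvest with phosphate would gain nothing.

He should quantify selenite against matrix-matched standards and calculate the fraction consumed as 1 − Cₜ/C₀, where C₀ is the starting concentration and Cₜ is the concentration at each sampling time. The same calculation for spiked buffer shows how much disappears without lysate. As usual, naming any products requires evidence beyond the loss of the starting compound.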